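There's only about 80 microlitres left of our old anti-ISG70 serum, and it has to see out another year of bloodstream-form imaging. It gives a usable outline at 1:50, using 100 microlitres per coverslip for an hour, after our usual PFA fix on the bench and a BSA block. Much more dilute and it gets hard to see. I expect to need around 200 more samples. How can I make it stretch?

Cut the volume first. You currently use 2 microlitres of serum per sample, which gives you only 40 more. Using 15 microlitres at the same 1:50 takes 0.3 microlitres each, so 200 samples need 60 and leave 20 for trials and losses.

Put the drop on Parafilm in a sealed humid box and invert a 12 or 13 mm coverslip onto it, wicking off the block first so that it doesn't dilute the antibody. Afterwards, float the coverslip up with PBS to avoid scraping off cells. Small-well PTFE-masked slides are even more economical, at 5 to 10 microlitres per well.

Next, try fixing cold, as your bench fix may be costing you signal. ISG70 stains well after fixation at 0°C but can vanish after fixation at 37°C, probably because warm VSG becomes cross-linked over it. Chill and wash the cells first in ice-cold PBS with 10 mM glucose, then add an equal volume of ice-cold 6% PFA for 10 minutes on ice and wash cold. Methanol at -20°C for 10 minutes is another option.

Then spend a few microlitres finding out whether you can dilute further. Try 1:100, 1:200 and 1:400 overnight at 4°C on cold-fixed and bench-fixed cells against your usual hour at 1:50, imaged at the same exposure. Settle on one method before starting the series, and keep the old fix if you need to compare with earlier images.

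If you still need more signal, use a biotinylated secondary with fluorescent streptavidin, including a no-primary control. Tyramide amplification often allows much greater dilution, but is better for localisation than for comparing intensities.

Finally, protect the stock. Spin the tube down and freeze it undiluted at -80°C in tightly sealed 5 microlitre aliquots. Keep the one in use at 4°C with 0.02% azide, and stain in batches so that little diluted antibody is left over.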